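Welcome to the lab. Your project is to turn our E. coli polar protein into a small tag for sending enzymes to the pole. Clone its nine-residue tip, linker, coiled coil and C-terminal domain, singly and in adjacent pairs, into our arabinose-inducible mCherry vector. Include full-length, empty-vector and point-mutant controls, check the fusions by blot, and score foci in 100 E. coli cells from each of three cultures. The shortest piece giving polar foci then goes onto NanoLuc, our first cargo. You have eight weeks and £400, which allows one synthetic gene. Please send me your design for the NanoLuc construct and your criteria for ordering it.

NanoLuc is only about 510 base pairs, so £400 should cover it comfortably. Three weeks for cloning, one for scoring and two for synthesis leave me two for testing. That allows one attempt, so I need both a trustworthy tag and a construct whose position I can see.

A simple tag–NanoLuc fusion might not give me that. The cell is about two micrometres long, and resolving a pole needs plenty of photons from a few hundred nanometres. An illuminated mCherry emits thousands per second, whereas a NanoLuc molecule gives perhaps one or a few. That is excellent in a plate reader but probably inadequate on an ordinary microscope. An HA epitope would let me locate the enzyme by immunostaining while keeping the construct small. Before dropping mCherry, however, I need to know whether the fragment works without it. Truncation can remove the coiled coil, a likely pairing domain, and fluorescent proteins descended from oligomers may retain a weak tendency to associate. That could hold two feeble binders together and produce foci that monomeric NanoLuc would not support. I cannot predict whether it will, and diffuse empty-vector and mutant controls would show only that the fragment is necessary.

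I will therefore move the shortest positives by PCR onto strictly monomeric superfolder GFP, with and without a leucine zipper, and compare them at similar low expression. My design is the chosen fragment joined to NanoLuc–HA, preserving the tested linker and orientation. I will order only when the GFP fusion is intact by blot and polar in all three cultures. If that requires the zipper, I will include it and describe the fragment as sufficient when dimerised.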